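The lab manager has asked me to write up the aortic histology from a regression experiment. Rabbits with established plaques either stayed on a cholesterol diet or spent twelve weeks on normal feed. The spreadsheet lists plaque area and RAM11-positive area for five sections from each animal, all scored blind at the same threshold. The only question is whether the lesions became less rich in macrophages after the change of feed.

I should go ahead with the ordinary comparison, taking positive area over plaque area, averaging within each rabbit, and reporting the difference between diets with a confidence interval. Cholesterol withdrawal would worry me if the stain were Mac-2, because it raises the share of macrophages carrying galectin-3 and can mask a fall in their number. This spreadsheet records RAM11, a broad rabbit macrophage marker that does not depend on galectin-3. There is nothing to adjust, and I can read a lower percentage as lower macrophage content.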